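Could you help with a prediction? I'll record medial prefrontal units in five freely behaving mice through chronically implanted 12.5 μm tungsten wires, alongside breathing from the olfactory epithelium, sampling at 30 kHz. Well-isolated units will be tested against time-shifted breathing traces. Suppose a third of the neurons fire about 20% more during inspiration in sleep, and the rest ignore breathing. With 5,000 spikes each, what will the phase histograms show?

With 5,000 spikes in ten equally occupied phase bins, each bin averages 500 spikes, with counting noise of roughly 22. If inspiration occupies half the cycle, a 20% increase gives about 545 spikes per inspiratory bin against 455 elsewhere. Pooled across bins, that is roughly a six standard error difference, somewhat less for bursty units.

Breathing could move tissue against the wires, stimulating cells or changing spike detection. To mimic this effect, however, motion would have to add or remove about one spike in six during part of each breath. Fine, chronically implanted wires in a closed skull should move very little relative to tissue during sleep, and well-isolated spikes tolerate small amplitude changes, so this is unlikely. Unequal inspiration and expiration times could also distort raw phase counts, but time-shifted traces preserve that asymmetry and so account for it.

After normalising for time spent at each phase, about a third of the histograms should show a modest, broad inspiratory elevation, roughly 1.2 times the expiratory rate, and most of these units should pass the shift test. The rest should be flat within noise, apart from the expected few false positives.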